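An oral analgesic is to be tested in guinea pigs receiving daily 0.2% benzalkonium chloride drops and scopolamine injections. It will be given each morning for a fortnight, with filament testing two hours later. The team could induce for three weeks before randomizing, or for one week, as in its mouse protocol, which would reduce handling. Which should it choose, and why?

Model answer: The shorter option carries a timetable from one species to another. That is risky whenever an injury evolves, because the borrowed date may land in a stage with different, even opposite, signs.

In these guinea pigs, treatment starting after one week would span two stages. The cornea barely feels touch around day 10, probably owing to acute damage, but is hypersensitive by day 21 despite unchanged dosing. Early numbness could be credited to the drug, and the subsequent rise mistaken for tolerance.

The team should choose three weeks, with veterinary monitoring through the period of ulceration. It should take the baseline on day 21 and randomize when edema and ulcers have largely cleared, dry eye persists, and sensitivity exceeds that of saline controls. Both inducing agents should continue during treatment on days 22–35, with a concurrent vehicle group.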